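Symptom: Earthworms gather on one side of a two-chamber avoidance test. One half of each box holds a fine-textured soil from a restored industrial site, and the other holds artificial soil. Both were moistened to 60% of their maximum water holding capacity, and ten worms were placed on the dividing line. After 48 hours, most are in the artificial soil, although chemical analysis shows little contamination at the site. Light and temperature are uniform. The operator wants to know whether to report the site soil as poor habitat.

Likely cause: The worms may be moving toward available water. The conventional 40–60% of capacity is comfortable in artificial soil, but fine pores can hold a natural soil near −1,600 hPa at 60%. That is tens of times the suction on the other side.

Remedy: Rerun the test with both halves at one matric potential.

1. Sieve both soils, pack triplicates as in the boxes, and measure dry bulk density.

2. Saturate the samples and drain them to equilibrium at several suctions on a suction table and pressure plate. Cover pF 0 to at least 2.5, where pF = log10(h) and h is suction in hPa.

3. Use least squares to fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). The terms θ, θr and θs are actual, residual and saturated volumetric contents, while α and n control shape. Try two weighted curves if aggregates spoil the fit.

4. Locate the artificial soil's pF at 55% of capacity, normally near 1.6 (−40 hPa), and read both soils' θ there.

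5. Calculate w = θ × water density/dry bulk density, and supply dry mass × (w − existing gravimetric content). Do not cap the site soil at 60%, because it may need 65–80%. If you lack a curve, begin near 75% and adjust by tensiometer.

6. Do any mixing while the soil is fairly dry, then water each half in place with the divider fitted, to avoid compaction.

7. After two days, verify water content and preferably suction in worm-free boxes. Stay within 10% of the target content. Ordinary tensiometers cannot read −1,600 hPa, so they may fail in the original boxes.

Interpretation: Avoidance that disappears points to moisture. Avoidance that persists may reflect contaminants, pH, organic matter or texture. Support for pF 1.6 is limited, so also run a clean soil of similar texture at that suction.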